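Finding a mutation in freshly edited bacteria, a hurried reader would call it harmless. Yet cells with damaged essential genes can linger before dropping out of the population, probably sustained by spare enzyme capacity. Early sequencing overstates what they tolerate.

Similarly, inhibitor-treated cytomegalovirus can bind cells normally on ice while being poorly retained in the warm, possibly because only the first loose contact is measured in the cold. Both observations certify less than they seem to.

**Exercise**

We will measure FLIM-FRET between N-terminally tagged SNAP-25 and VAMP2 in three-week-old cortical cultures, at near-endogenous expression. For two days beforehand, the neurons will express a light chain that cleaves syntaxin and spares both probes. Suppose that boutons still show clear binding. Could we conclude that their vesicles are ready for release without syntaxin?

**Solution**

No such conclusion follows from a test that stops short of the function claimed. Like a lingering bacterium or a tethered particle, a pair of neighbouring SNAREs may be unable to go further. Reading their FRET as readiness would invent a syntaxin-independent route to release.

Hotspots are the expected result. Cleaving one SNARE nearly eliminates post-fusion cis complexes and shaft FRET, while the other two remain about 12–16% bound in boutons, probably as binary complexes promoted by the active zone.

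Confirm syntaxin loss by immunostaining, check that shafts are near background, and compare the residual with the untreated bouton-minus-shaft difference, which it should roughly match. Report persistent association, and make no claim about release without recording it.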